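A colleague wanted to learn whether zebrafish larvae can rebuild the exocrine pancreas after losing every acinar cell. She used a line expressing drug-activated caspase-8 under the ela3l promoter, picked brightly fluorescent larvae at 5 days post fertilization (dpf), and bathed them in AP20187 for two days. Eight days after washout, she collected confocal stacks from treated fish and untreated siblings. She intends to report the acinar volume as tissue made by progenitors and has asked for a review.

Repeat the ablation with 5 µM AP20187 from 7 to 9 dpf, after developmental proliferation has fallen. At 5 dpf the pancreas is bright but still dividing rapidly, and immature cells probably turn on the transgene after washout. Expect about a twentieth of the tissue to remain and regrow promptly. Later treatment removes virtually all of it, and recovery stalls for about four days. Both schedules give similar volumes by day 8, so her stacks cannot establish where the tissue came from.

She should sample 0, 2, 4, 6 and 8 days after washout, each time after 48 hours of EdU, and divide treated volume by age-matched control volume. Completeness is best judged at days 2–4, once debris has had time to clear, using nuclear reporter counts and ela3l and trypsin qPCR. Reporter-positive, EdU-positive cells should be nearly absent through day 4.

A ptf1a reporter will reveal the few ela3l-negative cells spared in the pancreatic head. They are the likely source of recovery, although proving that requires permanent lineage tracing.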